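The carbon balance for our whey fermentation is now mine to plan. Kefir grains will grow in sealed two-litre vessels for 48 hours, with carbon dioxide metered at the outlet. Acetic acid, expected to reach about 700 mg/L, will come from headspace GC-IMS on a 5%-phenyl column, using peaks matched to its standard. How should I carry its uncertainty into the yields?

Escaping gas is the usual hole in a balance, but ours is metered.

Error propagation, however, presumes that I've measured the right substance, and my only evidence would be where its peaks fall. A responsive trace component landing there can be converted into a large amount of an unresponsive one.

Ethyl acetate and diacetyl from the grains could do that across three acid peaks, while 700 mg/L of real acid might leave no trace. I'd be booking aroma signal as acetate carbon, with misleadingly tidy error bars.

Reports from other labs are mixed, so I'll check our instrument with separate standards of all three, followed by a low-yeast whey ferment assayed to contain at least as much acid. If diacetyl coincides with the acid, I'll try a polar column or roughly 120 °C in the drift tube, then repeat the standards. Unless the acid proves both visible and resolved, its value and uncertainty will come from HPLC.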